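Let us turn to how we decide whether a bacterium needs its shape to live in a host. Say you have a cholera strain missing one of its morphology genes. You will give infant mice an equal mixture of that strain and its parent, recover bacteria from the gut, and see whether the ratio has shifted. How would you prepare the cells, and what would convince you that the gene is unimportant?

Most people would grab two overnight cultures and accept an unchanged ratio as the answer. But in infant mice, a *Vibrio cholerae* shape mutant can nearly tie with wild type from an overnight dose and lose about fiftyfold from a growing one. So dose a second group with cells harvested in exponential phase, at an OD600 of 0.2 to 0.3. For each group, divide the recovered ratio of mutant to wild type by its own input ratio. Call the gene unimportant only when the mutant keeps up in both.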